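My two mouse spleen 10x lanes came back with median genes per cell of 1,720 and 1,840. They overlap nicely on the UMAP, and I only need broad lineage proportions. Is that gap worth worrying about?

No, a gap of about 7% is ordinary variation between 10x lanes, and both medians are healthy for mouse spleen. Slightly different sequencing depth could easily explain it, which you can check from the mean reads per cell in the Cell Ranger summaries. Broad lineages are easy to recognise at either depth.

I'd merge the lanes, normalise and cluster them together, keeping the lane label in the metadata. If they already overlap without batch correction, you don't need integration or downsampling. In Seurat, log normalisation, 2,000 variable genes, 20 to 30 principal components and a resolution around 0.5 are sensible starting settings.

Annotate the clusters using Cd79a and Ms4a1 for B cells, Cd3d and Cd3e for T cells, Ncr1 for NK cells, Lyz2 and Csf1r for monocytes and macrophages, Flt3 for dendritic cells, and S100a8 with Csf3r for neutrophils. Then calculate each lineage as a fraction of the retained cells in each lane. A typical healthy spleen gives roughly 45 to 65% B cells and 20 to 35% T cells, depending on strain, age and preparation.

Filtering is more likely to shift those proportions than this gap is. Keep the minimum gene cutoff modest, around 200 to 300, because neutrophils have few detected genes and are easily lost. Call doublets separately for each lane, for example with scDblFinder, and leave residual red cells out of both denominators.

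If the lanes came from the same suspension, pool the counts once you've seen that the proportions agree. If they're different mice, report each separately, since the mouse is your unit of replication.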